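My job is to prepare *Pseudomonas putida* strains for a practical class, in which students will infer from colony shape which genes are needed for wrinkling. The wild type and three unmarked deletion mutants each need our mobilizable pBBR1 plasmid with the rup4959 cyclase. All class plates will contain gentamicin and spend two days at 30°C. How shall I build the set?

Plasmid loss during the class isn't a concern, since every plate is selective. What bothers me is that each stock will descend from one founder, picked for resistance. If a founder has the marker but a ruined passenger gene, every descendant repeats the fault, and agreement looks like proof. A dead cyclase in one stock would have the whole class concluding that the deleted gene is needed for wrinkles.

For pBBR1 carrying rup4959, there is a limited, unexplained report of rearrangement after electroporation but not after conjugation. I'll therefore use triparental mating, with recipient, donor and pRK600 helper together on a filter overnight at 30°C, followed by selection on gentamicin at 50 µg/mL and nitrofurantoin at 100 µg/mL.

Before freezing anything, I'll streak at least 50 exconjugants per strain and tally their shapes at 48 hours. A smooth strain goes into the answer key only after I've checked its plasmid by digestion, cured it, mated again, scored another 50 and complemented the deletion.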